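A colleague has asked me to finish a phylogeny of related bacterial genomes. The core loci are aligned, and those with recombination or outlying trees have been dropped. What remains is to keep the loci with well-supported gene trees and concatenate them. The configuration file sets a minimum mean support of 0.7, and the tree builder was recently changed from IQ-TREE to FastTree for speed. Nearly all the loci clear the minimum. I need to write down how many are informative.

Writing "nearly all" would credit the data for something the software may have caused. FastTree's supports run high enough that 0.7 can pass almost everything where IQ-TREE would reject around half. Before giving a number, I will rerun the loci with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Each score will be the summed internal supports divided by 100 times the internal branch count, zeros included. I will count those reaching 0.7. Keeping FastTree would mean calibrating a separate minimum against those decisions.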